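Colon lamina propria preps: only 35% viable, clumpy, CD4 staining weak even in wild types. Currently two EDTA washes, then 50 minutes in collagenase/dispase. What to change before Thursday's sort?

Drop the dispase. It cleaves CD4, and 50 minutes of digestion is probably also killing cells, whose DNA causes the clumps.

1. Digest each finely minced colon in 5 to 10 mL of warm RPMI with 2% FCS, 1 mg/mL collagenase D and 0.1 mg/mL DNase I, shaking at 37°C for about 30 minutes. Collagenase VIII at 0.5 mg/mL is a good alternative, though lots vary.
2. Limit the EDTA washes to 15 minutes each, at 2 to 5 mM with serum. Rinse twice afterward, because carryover inhibits collagenase and DNase.
3. Collect released cells into cold medium with 10% FCS at 15 minutes, giving only the remaining pieces fresh enzyme.
4. Keep cells cold, filter at 40 µm just before sorting, and include a viability dye and CD45, since dead epithelium may explain much of that 35%.

Before Thursday, split one wild-type colon between the old and new digests, and run splenocytes through each alongside an undigested aliquot. If splenic CD4 drops only with dispase, you have your answer. If it is weak even undigested, titrate or replace the antibody.

If viability stays below about 70%, add a 40/80% Percoll gradient (600 g, 20 minutes, room temperature, brake off) and collect the interface. You will lose some cells, so allow an extra mouse.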